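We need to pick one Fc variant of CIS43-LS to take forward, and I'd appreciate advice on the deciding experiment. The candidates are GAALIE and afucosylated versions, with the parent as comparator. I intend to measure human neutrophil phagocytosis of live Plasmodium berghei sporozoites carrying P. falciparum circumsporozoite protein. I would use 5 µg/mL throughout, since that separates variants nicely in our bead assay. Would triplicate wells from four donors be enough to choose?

A tie at 5 µg/mL could persuade you that the engineering does nothing, when you might simply have saturated uptake. More donors wouldn't fix that. Parasites are readily engulfed at 5 ng/mL, whereas beads lose most of their signal below 100 ng/mL. Both modifications improve CIS43-LS in both formats, so keep your beads for ranking, but choose parasite doses separately.

Begin at 5 ng/mL. Centrifuge 10,000 sporozoites with each antibody for 7 minutes at 2,500 g, and shake at 37°C for 25 minutes. Without washing, add 10,000 neutrophils, centrifuge for 5 minutes at 2,500 g, and incubate for 25 minutes more. Require uptake clearly above a matched N297G control, which binds parasites but cannot trigger antibody-driven uptake.

That dose works, but another may separate your candidates better. Follow with fivefold steps from 125 to 0.04 ng/mL, plus 1 µg/mL with a viability check, and adjust the range afterward. Advance the variant that consistently beats the other within donors on the rising part of the parasite curves.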